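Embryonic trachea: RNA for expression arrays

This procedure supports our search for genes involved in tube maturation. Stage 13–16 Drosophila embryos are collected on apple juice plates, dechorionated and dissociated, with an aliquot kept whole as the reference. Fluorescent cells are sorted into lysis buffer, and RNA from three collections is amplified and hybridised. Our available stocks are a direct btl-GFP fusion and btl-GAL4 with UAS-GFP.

1. Obtain another tracheal enhancer, or a second label overlapping btl only in trachea. This matters most, because direct btl reporters also mark midline, amnioserosa, lateral ectoderm and endoderm. Subtracting midline leaves the other three. Sorting on btl-GAL4 is unverified, so check it too.
2. Photograph whole embryos of the chosen stock at high gain at stages 13 through 16. Record all fluorescent tissues, because the sorter cannot recognise tubes.
3. Collect trial fractions with loose, medium and strict gates, to learn whether gating helps.
4. Determine sorted-to-whole qPCR ratios for trachealess, single-minded, twist and markers of the other recorded tissues. With btl alone, anticipate only around twofold for trachealess.
5. Tighten gates if twist persists, since mesoderm suggests carryover. Replace the label if off-target markers match trachealess.
6. Bin array genes in 0.5 log2 signal steps and count in situ annotations as tracheal, ubiquitous, elsewhere or absent. This exposes remaining mixture, although "absent" may reflect failed staining.
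7. Record modestly enriched samples as "reporter-positive" and stain candidates, because detection alone does not establish location.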